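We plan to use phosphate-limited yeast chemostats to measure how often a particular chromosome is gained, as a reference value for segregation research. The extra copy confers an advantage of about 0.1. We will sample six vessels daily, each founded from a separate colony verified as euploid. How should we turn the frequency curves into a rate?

You might fear that one aneuploid founder would compromise every vessel, but separate, verified colonies take care of that. I would look instead at your need to infer unseen events through assumed dynamics, since a fit hides faulty assumptions by adjusting whatever it can. Software that assumes animal movements have almost no outliers, for instance, accounts for odd frames by chopping long bouts of behaviour into short ones.

If you assumed standard Wright–Fisher dynamics, the gain rate would be what got adjusted, and segregation would look sloppier than it is. With an advantage like yours, that model is known to inflate chemostat rates three- to fivefold, even at matched effective population size.

Use a stochastic chemostat model with overlapping generations, phosphate-dependent growth and competing mutants, running from inoculation. Train a posterior estimator on at least 10,000 simulations from broad log-uniform priors, check it against an independent training set, and fit the six vessels individually.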